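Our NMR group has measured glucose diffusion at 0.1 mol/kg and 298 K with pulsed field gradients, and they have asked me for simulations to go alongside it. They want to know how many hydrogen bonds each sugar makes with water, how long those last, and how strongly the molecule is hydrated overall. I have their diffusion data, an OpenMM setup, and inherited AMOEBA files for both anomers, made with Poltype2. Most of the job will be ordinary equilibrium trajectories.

Before anything runs, I must make sure the oxygen quadrupoles have their full gas-phase values. The usual workflow reduces those on hydroxyls to 0.7 or 0.6, a correction meant for small alcohols. Quadrupoles help represent the lone pairs, so using reduced ones would weaken the very hydrogen bonds I have been asked to describe. It would also leave the hydration free energy some 4–6 kcal/mol less negative than the commonly quoted value.

I will compare the inherited files with the unscaled multipoles, regenerating those in Poltype2 if necessary. Wherever a factor of 0.7 was applied, I will divide all components of that quadrupole by 0.7, and likewise for 0.6. The hydrogens get no added scaling. My expectations assume grid-based distributed multipole analysis, so another scheme would mean rechecking them.

Then I can run the trajectories. Counting donor–acceptor distances within 3.5 Å and angles above 145°, I expect about 11 hydrogen bonds to water. Donor lifetimes should be around 8 ps, which is reasonable for β but probably too long for α. After correcting for finite box size, diffusion should be near 6.6 × 10⁻¹⁰ m²/s, and I can test that against our NMR data. A convincing hydration-shell structure would tell me little, since it hardly responds to scaling.

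For overall hydration, I will find the free energy of turning off electrostatics in vacuum and subtract those of turning off electrostatics and van der Waals interactions in water. Three replicates will supply the uncertainty, as bootstrap errors run small. I will combine 36% α with 64% β and compare with about −25.5 kcal/mol, remembering that glucose's low volatility makes this reference uncertain.

Finally, I will label the files for use up to about 0.5 mol/kg. In a 4 mol/kg syrup I would expect diffusion roughly five times too slow, about twice as bad as with scaling.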